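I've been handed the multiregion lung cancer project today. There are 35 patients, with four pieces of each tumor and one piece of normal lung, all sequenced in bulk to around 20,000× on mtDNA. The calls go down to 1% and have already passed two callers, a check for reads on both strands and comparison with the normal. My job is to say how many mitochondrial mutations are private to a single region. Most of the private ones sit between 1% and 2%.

The private calls hug the cutoff, which worries me. A systematic error hovering near 1% could cross it in one region, miss it elsewhere, and pass every filter regardless of depth. I could be badly overcounting. I'll compare substitutions by strand at 1–2%, 2–3% and 3–5% with those above 5%, watching for extra T>G and weaker asymmetry. Unless each added range matches, I'll count from 5% and call the odd ranges unresolved. That loses some real subclones, and the evidence behind 5% is thin, so these plots must come first.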